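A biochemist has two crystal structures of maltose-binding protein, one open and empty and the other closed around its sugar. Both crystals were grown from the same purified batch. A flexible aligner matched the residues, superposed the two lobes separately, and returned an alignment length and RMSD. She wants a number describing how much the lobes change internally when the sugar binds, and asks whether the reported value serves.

Both structures are of one protein, so ancestry is not in question. Fitting pieces separately causes trouble when RMSD must distinguish homologs from unrelated proteins, because it improves the unrelated fits too. That task calls for rescoring the matches with a single rigid superposition. Here there are no unrelated candidates, and the appropriate measure follows from the motion itself.

Write the closed position of Cα atom i in lobe k as

aᵢ = Rₖbᵢ + tₖ + eᵢ,

where bᵢ is its open position, Rₖ and tₖ describe the lobe's movement, and eᵢ contains internal deformation and coordinate error. She wants the size of eᵢ. Fitting each lobe by least squares estimates and removes its movement, leaving

RMSD = √(Σₖ Σ(i in k) ‖aᵢ − Rₖbᵢ − tₖ‖²/N)

over the N matches. This is the flexible RMSD she already has. A single fit would mix hinge closure into her answer.

She should report the aligner's value with N and the lobe boundaries, and interpret it against the coordinate uncertainty of the crystals.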